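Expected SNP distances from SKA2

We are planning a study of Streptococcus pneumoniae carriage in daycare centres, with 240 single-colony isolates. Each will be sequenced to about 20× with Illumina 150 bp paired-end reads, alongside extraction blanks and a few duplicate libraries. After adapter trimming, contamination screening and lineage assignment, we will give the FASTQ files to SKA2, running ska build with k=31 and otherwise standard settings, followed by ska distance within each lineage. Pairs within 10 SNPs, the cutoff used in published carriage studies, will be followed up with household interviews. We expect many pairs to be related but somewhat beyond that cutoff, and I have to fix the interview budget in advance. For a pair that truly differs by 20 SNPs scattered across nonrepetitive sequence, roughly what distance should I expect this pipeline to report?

SKA2 can count a SNP only when the split k-mer spanning it survives filtering in both isolates. If either loses it, that site adds nothing to the SNP distance, so missing data make a pair look closer.

Your 20× is thinner than it sounds. A 150 bp read holds 120 31-mers, leaving about 16× k-mer coverage before trimming. As I understand the current FASTQ defaults, a k-mer must then be seen five times, and the strict quality filter requires Q20 throughout it.

If 1% of bases fall below Q20, scattered independently, usable coverage is about 12× and you recover nearly all 20 SNPs. At 2%, coverage is about 8.5× and you recover around 17. At 3%, it is about 6×, each isolate retains roughly three quarters of its sites, and you recover around 11. Poor bases tend to cluster, which softens these losses, while uneven coverage and libraries below target worsen them.

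Other effects are unlikely to matter as much. Repeats and neighbouring SNPs can disrupt split k-mer matching, but your example excludes both. Sequencing errors will rarely recur five times at this depth, and single colonies plus contamination screening limit false differences from mixtures. Unfortunately, your duplicates would look reassuring either way, because identical genomes still give zero SNPs when half their sites are missing.

I would therefore expect a distance of roughly 15, approaching 20 for excellent libraries and falling to 10 or fewer for weak ones. I am confident about the direction, but much less so about the size without seeing your reads. With many pairs just beyond the cutoff, even a modest loss could add a lot of interviews, since a true 13 becomes about 10 at 75% recovery.

I would build with the minimum count set to 3 and the quality filter set to middle, which should restore most sites while admitting few errors. Before fixing the budget, sequence a few related isolates deeply, downsample them to the depth of your weakest acceptable library, and check that those settings reproduce the full-depth distances.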